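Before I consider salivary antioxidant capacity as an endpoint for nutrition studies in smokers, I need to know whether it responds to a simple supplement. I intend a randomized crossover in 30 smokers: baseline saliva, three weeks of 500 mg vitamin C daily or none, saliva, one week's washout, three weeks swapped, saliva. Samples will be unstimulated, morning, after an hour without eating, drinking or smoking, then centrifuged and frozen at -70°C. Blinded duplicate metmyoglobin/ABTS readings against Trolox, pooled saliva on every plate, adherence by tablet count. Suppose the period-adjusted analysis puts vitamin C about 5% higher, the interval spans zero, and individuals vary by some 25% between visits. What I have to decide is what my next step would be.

The one-week washout looks short, but saliva is collected only at the end of each period, so the control sample comes four weeks after the last tablet. Excess vitamin C is excreted within days, and smokers turn over their stores quickly. Any residue should barely register in an assay dominated by salivary urate, so carryover is not a credible explanation for the weak response.

With 25% variation and 30 participants, my interval is roughly 10 to 13 percentage points either side of the estimate. A small effect remains possible, but detecting 5% would take roughly 200 to 400 people. I will set salivary antioxidant capacity aside as a primary endpoint and use a specific measure, such as plasma ascorbate.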